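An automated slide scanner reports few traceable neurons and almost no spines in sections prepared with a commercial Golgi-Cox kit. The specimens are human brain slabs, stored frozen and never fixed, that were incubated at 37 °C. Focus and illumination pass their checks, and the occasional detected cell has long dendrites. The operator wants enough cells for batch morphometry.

The likely cause is autolysis during incubation. Heat speeds diffusion, but it also lets thawed tissue destroy itself, and kit reagents do not prevent this. A few long dendrites do not show that the rest survived. Lowering the detection threshold or adding more warm days will not bring cells back.

To correct it, start again from frozen stock. Precool the kit's impregnation solution, slice the tissue to 3 mm as soon as it can be cut, and immerse it without delay. Incubate for 30 days in a light-tight container surrounded by ice water, never letting the ice run out. Swap in cold solution on days 1, 8, 15, 22 and 28. Do not stop halfway because cell counts look good, as spines and branches are still filling.

Neuron yield should rise severalfold, at some cost in visible dendritic length. Support for this remedy is modest and mostly cerebellar. Verify it by comparing somata per field and spines per 100 µm at the same donor, region and depth, with vessels excluded from the tracing.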